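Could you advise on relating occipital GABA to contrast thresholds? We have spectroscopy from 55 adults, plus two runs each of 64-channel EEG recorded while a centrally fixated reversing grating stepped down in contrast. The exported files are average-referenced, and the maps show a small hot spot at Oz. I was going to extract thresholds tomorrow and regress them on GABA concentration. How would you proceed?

That small hot spot suggests a local reference could improve your thresholds, and unreliable thresholds would weaken any GABA correlation. Your present reference retains background shared across the occipital scalp.

Repair bad electrodes, then re-reference to the mean of Oz, O1, O2, POz and Iz. This Laplacian-style subtraction sacrifices some signal but can remove proportionally more noise. Derive each person's threshold from the one channel with the highest mean z across the higher-contrast half. The benefit isn't assured, so compare between-run ICC(3,1) for both references and settle the choice before looking at GABA.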